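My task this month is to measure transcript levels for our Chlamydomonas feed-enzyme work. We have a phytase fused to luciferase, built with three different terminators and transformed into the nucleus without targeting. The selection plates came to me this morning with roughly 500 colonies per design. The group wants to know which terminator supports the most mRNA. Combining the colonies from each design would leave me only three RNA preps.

Before combining anything, I need to know how many colonies make the fusion. Non-expressers often dominate, but positives can range from below 5% to around 80%, and the terminator itself can shift that share.

I can think of pooled signal as f × m + b, meaning the fraction expressing times their mean level, plus background. With small f, background could flatten my qPCR ratios while the more sensitive luciferase assay still separates the designs. Scraping more colonies wouldn't raise f.

So I'll grow 160 random picks per terminator for three days, then score parent-subtracted luminescence per unit of chlorophyll fluorescence. If positives are scarce, the best five of each get expanded, retested and extracted individually. If they dominate in all three sets, plain pooling should do.

After enrichment, my 2^(−ΔΔCq) values will describe only the best clones. The fraction positive and unselected pool luminescence therefore get their own columns.

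The dilution explanation hasn't been tested directly, and not every lab sees the problem. I'll verify that my signal clears parental and no-reverse-transcriptase controls and rises with activity.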